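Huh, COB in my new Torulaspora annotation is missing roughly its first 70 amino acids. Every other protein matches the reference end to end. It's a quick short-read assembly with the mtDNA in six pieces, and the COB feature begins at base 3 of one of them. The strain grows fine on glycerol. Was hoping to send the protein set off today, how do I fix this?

COB almost certainly runs off the end of that contig, leaving its first 210 or so coding bases on another piece or in a gap. Growth on glycerol says the real gene works.

Search the whole assembly with the first 80 residues of the reference Cob, using tblastn with `-db_gencode 3 -seg no`.

- If it hits near another contig's end, check the connection in Bandage and join the pieces if the overlap and read pairs support it. A hit farther in could mean the break lies in an intron.
- If there is no hit or clear join, reassemble with GetOrganelle in fungus_mt mode, or NOVOPlasty seeded with your partial COB. Either usually runs within a few hours.
- If that stalls, collect reads mapping to the contig end and the reference's first exon, along with their mates, and assemble those in SPAdes.

Map the reads back to check for continuous support across the repair, then reannotate. If you use MFannot, get the coordinates with table 4 (`-g 4`), since under table 3 it can mistake an upstream ATA for the start. Translate the joined exons with table 3 and confirm that Cob aligns from its first methionine. You don't need to close the other gaps.

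If it isn't fixed in time, send the set today with Cob labelled as N-terminally partial because of a contig break. Don't fill it in from the reference, since those residues would look like your strain's data.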